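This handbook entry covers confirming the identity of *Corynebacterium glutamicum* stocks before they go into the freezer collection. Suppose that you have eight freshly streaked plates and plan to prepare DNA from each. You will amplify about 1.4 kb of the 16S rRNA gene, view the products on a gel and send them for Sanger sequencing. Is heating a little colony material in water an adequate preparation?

It is. Lysis needs more thought when this species is headed for long-read genome sequencing, because fragment length then limits the assembly. One working choice in that case, established for isolate BRC-JBEI 1.1.2, is Zymolyase in warm SDS, Triton X-100, Tween-80 and DTT, despite the cells' lack of yeast glucan. Here the target is only 1.4 kb, and PCR needs just a small amount of template spanning it. Hours of incubation and a phenol extraction would add nothing useful.

1. Pick a small amount from one well-separated colony into 50 µl of nuclease-free water. A single colony avoids mixed templates, and a light suspension limits PCR inhibitors.
2. Heat the closed tube at 95–100°C for 10 minutes. This frees enough DNA for amplification, even if many cells remain intact and the released strands are broken.
3. Cool the tube and spin it at top speed for 2 minutes. Pelleting the debris keeps it out of the reaction.
4. Add 1 µl of supernatant to a 25 µl PCR with the lab's universal 16S primers. Include a reaction with water in place of template, because these primers also amplify contaminating bacterial DNA.
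5. Run about 30 cycles, with an extension time suited to 1.4 kb and your polymerase. Too short an extension reduces the yield of full-length product.
6. Load 5 µl on a 1% agarose gel to confirm one band of the expected size and a blank water lane. If a sample gives no band, repeat it with tenfold diluted template, since excess cell material is a common cause.
7. Clean up the remaining product and sequence it from both ends. Removing leftover primers and nucleotides gives clearer traces.

Use boiled colonies for all eight stocks, and freeze those whose sequences match the expected identity.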